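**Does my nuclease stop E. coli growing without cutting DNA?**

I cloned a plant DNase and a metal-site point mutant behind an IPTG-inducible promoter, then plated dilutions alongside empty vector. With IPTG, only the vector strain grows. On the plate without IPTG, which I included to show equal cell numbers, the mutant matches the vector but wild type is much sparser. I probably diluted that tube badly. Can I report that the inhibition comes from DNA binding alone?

**Best answer:** Not yet, because the uninduced plate may hold your real result. Repressed promoters leak, and a few nuclease molecules can make many cuts. Induction raises expression so far that a mutant with a trace of activity may also stop growth. Two blank rows cannot reveal a difference.

Repeat with several fresh transformants, kept repressed throughout to limit selection of suppressors. Match their optical densities, since neither plate can verify loading. Spot fivefold dilutions with and without IPTG, and score the uninduced plate first, against its vector row. A gap of k steps means roughly a 5^k-fold difference in growth. If wild type alone is consistently inhibited there, that supports a requirement for catalysis, even though both fail with IPTG.

If both grow uninduced and both fail induced, try intermediate expression. If both fail uninduced, lower the copy number.

Confirm that the mutant protein appears after brief induction. Residual cutting is only a hypothesis, so assay it in vitro or add a second active-site substitution. Restored growth with IPTG at similar protein levels would implicate it.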